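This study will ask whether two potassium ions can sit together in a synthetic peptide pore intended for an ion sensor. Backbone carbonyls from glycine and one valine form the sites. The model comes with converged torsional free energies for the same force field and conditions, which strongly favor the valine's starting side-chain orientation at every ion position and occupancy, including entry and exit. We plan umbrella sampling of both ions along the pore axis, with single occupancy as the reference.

We will compute one map, biasing only the ion positions.

Backbone coordination does not by itself make a side chain irrelevant. In CLC-ec1 simulated with CHARMM36, with E148 protonated and outside the pore, the F357 rotamer decides whether a two-ion minimum appears. Separate maps and rotamer weighting are called for when competing rotamers carry appreciable weight, give different forces on the ions, and exchange too rarely to be averaged.

Here, valine is the only coordinating residue with a side-chain torsion, and its starting rotamer dominates over the whole region to be mapped. The others contribute almost nothing to the equilibrium average, so mapping them would add cost without changing the answer.

The work will proceed in these steps.

1. We will equilibrate the supplied model and seed all windows from it, leaving the side chains unrestrained.
2. We will lay out a grid covering double occupancy, single occupancy and the routes to solution. Initial settings will be 0.5 Å spacing and a 20 kcal/mol/Å² bias on each ion.
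3. We will remove the equilibration period from each window and inspect neighboring histograms, adding windows wherever overlap is poor.
4. We will combine the windows with WHAM to obtain the unbiased probability P, and convert it using W = −kT ln P.
5. We will compare maps from the first and second halves of production, extending the runs until they agree within uncertainties estimated by block averaging.
6. We will integrate P over the doubly and singly occupied regions and calculate ΔG = −kT ln(P_double/P_single), stating the potassium concentration to which it refers.

We will call double occupancy locally stable if its basin is enclosed by barriers clearly above both thermal energy and the uncertainty, and report its favorability from ΔG on this one map.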